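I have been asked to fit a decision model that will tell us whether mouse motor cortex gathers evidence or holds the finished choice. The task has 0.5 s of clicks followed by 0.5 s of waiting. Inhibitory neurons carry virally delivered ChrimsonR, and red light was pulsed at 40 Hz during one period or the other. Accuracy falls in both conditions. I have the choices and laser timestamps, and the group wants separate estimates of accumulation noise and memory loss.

I should measure how long the cortex stays quiet after the light, and find the slowest effective train, before fitting anything. The timestamps only tell me when the laser was on. The circuit can recover much more slowly than channel closure and GABA-A decay would predict, so 40 Hz during the clicks may also have suppressed the waiting period. My model would then label lost memory as accumulation noise.

First, I need awake mice with the same expression time as the trained group, and an optrode whose fiber ends 200–300 µm above the electrode tip. I will use 635 nm pulses lasting 2 ms, at 2 mW measured at the patch cable tip. About 10 Hz may be enough, though that figure has little evidence behind it.

Second, I will run 5, 10, 20 and 40 Hz, plus our exact original settings. Each gets about 20 repeats of a 4 s baseline, a 0.5 s train and several seconds of recovery.

Third, for each suppressed unit I will compute one minus the ratio of train firing to baseline firing. I will also measure spikes between pulses, rebound and time back to baseline.

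Fourth comes the decision that matters most. I will take the lowest rate that nearly abolishes firing and lets it return very early in the wait. Lingering suppression means slowing down, while escaping spikes mean speeding up. If nothing satisfies both, I will change power or pulse width. Any other region needs its own calibration, starting at 20 Hz for the superior colliculus.

Finally, if the original trains spill over, I will request new sessions at the calibrated rate, with intertrial illumination interleaved. That control should leave choices alone, although it cannot exclude spillover between adjacent periods. Until the timing is verified, I cannot attribute the click-period deficit to accumulation.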